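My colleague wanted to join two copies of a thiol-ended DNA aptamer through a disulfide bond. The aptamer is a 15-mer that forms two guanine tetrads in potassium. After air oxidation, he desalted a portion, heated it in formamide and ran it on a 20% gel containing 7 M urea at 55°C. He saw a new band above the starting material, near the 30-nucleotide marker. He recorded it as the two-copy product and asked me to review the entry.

His assignment is sound. Slow bands are ambiguous when two-tetrad quadruplexes remain folded, as on cold native potassium gels, where loop topology can put a monomer behind its unfolded strand. His desalted sample ran through hot urea, which removes that fold, so migration reports chain length in the usual way. A new band near twice the starting length is what disulfide coupling should produce. He needs no NMR or melting curves to count the copies. He can cut out the band, elute it and continue, keeping reducing agents out of his buffers.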